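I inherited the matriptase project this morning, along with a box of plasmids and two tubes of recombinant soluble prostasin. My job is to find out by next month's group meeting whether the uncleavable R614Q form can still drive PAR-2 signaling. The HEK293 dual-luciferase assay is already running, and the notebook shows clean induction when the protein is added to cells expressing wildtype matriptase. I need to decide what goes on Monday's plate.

Most people would pipette the same protein onto the mutant cells. But R614Q can stay silent with soluble prostasin even while wildtype responds, and I would wrongly conclude that cleavage is required. It probably needs its partner in the same membrane, although that is unproven.

So I'll cotransfect full-length, active prostasin with its anchoring signal intact, plus matriptase, HAI-1 and PAR-2, at 100 ng each per well of a 24-well plate, alongside the reporters. I expect roughly wildtype signaling from R614Q, and background with inactive S238A prostasin. The tubes stay frozen.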